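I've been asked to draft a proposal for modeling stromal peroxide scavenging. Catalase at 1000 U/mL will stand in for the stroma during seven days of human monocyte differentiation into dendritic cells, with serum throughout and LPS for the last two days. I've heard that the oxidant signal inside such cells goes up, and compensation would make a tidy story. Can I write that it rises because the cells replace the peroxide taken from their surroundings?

No, that goes too far. I can state that medium H₂O₂ falls about a third, the internal signal rises about 60%, and intracellular oxidants help depress CD86. Greater production is my best bet, but compensation is just one candidate behind it, alongside a macrophage-like shift driven by catalase or a contaminant.

I'll propose donor-matched medium and cell readings, with and without catalase, adding vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium to check that viable cells lose signal and regain CD86. Compensation goes in as a hypothesis.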